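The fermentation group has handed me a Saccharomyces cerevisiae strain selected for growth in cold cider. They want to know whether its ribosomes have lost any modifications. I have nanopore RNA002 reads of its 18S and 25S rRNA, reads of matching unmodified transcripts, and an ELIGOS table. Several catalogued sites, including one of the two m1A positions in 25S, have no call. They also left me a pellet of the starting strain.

I should sequence the starting strain first and judge each missing call by whether that exact site is called there. Subtracting my table from the catalogue would count every modification that causes too few basecalling errors as lost.

Seeing one m1A does not assure me that I can see the other. In E. coli, this workflow normally detects 23S m6A2030 but misses m6A1618, the three m5C sites and m4Cm1402. Of those, only a missing A2030 call suggests reduced methylation, in that case by RlmJ. Even that pattern has mixed support across labs, so I need my own map for yeast.

I will process both strains with identical chemistry, basecaller and settings. I will begin with an adjusted P of at most 0.00001 and an odds ratio of at least 2.5, that being the native error-to-correct ratio divided by the control's. Then I will tune both on known sites in the parent. Because modifications disturb their neighbours, I will inspect about five nucleotides on either side and avoid treating adjacent calls as new sites.

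An uncalled site is undetermined if the parent also lacks it or coverage is poor. A well-covered site called only in the parent is a candidate loss or reduction.

For each candidate, I will compare error rates directly. A rate matching the unmodified transcript supports loss, an intermediate one suggests partial modification, and a parental one suggests a threshold artefact. These rates are only semiquantitative, so I will not convert them into percentages modified.

Finally, I will examine the responsible gene and its promoter and confirm by oligonucleotide mass spectrometry, ideally with knockout and complemented controls. Nucleoside totals could show less m1A but could not locate the change. Any undetermined site that matters to the group will need an independent assay too.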